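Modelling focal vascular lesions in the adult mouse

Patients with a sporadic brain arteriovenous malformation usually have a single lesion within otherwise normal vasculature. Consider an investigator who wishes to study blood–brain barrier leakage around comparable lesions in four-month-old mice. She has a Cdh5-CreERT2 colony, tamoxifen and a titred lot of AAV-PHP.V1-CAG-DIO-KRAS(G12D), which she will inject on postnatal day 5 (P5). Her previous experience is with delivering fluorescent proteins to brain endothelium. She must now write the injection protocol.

The amount of vector should be calculated from the number of lesions wanted. For this system, the mean count is approximately the dose in genome copies (GC) divided by 1.6×10⁷. A dose of 3×10⁷ GC therefore yields about two lesions and is compatible with adult survival.

Experience with fluorescent proteins misleads because those doses are meant to transduce much of the endothelium. Malformations need only rare initiating events, and neonatal vessels may be especially susceptible. Doses in the tens of billions can kill before weaning, and even 1×10⁹ GC leaves close to 60 lesions and reduces survival.

Prepare 3×10⁹ GC/mL by serial dilution in PBS containing 0.001% Pluronic F-68. Inject 10 µL retro-orbitally under anaesthesia, and give 100 µg tamoxifen in corn oil subcutaneously at the same time. Expect about one brain in seven to have no lesion.

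The relationship is only loosely established. Test each lot at 1×10⁷, 3×10⁷ and 1×10⁸ GC, surveying whole brains and recording survival to the endpoint. Recalibrate for any other injection age, capsid, promoter or background.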